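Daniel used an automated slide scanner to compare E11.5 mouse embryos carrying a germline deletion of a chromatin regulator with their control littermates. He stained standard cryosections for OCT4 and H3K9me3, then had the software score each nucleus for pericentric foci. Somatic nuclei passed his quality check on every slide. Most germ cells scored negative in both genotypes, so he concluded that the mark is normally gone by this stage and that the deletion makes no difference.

Most people would first lower the detection threshold or add antigen retrieval. Neither is a dependable remedy, because the problem arises in fixation. Routinely prepared E11.5 germ cells can appear to lack H3K9me3 that they still carry, while somatic nuclei pass every check. If the controls are falsely blank, a real loss in the mutants would be invisible on any instrument.

Daniel should wash new sections in PBS and post-fix both genotypes for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, before rinsing, blocking and staining. Because this step rests on limited qualitative evidence, he should also scan matched slides given ten minutes at room temperature.

At constant exposure, he should replace the yes-or-no score with mean intensities for whole nuclei and for above-background regions overlapping dense DAPI. Germ cell pericentromeres cluster less, which can mislead a spot counter. Finally, he should confirm the comparison in drying-down nuclear spreads from fresh gonads of each genotype. Controls should retain somewhat reduced H3K9me3, and any mutant loss must appear in both preparations.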